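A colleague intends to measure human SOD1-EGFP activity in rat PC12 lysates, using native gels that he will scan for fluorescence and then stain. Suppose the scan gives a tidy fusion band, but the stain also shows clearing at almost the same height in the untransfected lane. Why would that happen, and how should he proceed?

Host SOD1 also clears the stain, and any overlap inflates the fusion's apparent activity. This is established for mouse NSC-34 lysates on 7.5% Tris-glycine gels. Why those bands run together is untested: charge and shape might offset the tag's mass, or fusion monomer might travel beside host dimer.

For PC12, he should overlay fluorescence and activity images of equally loaded, identically treated transfected and untransfected lysates. That reveals overlap without explaining it. If host clearing reaches a fusion position he will measure, he should try tdTomato or different gel conditions and check again.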